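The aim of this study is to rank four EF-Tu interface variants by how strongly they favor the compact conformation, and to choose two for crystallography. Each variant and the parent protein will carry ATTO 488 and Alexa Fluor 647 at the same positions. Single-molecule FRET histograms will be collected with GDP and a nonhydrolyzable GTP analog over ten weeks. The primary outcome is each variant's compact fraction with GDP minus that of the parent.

Sample eligibility will be settled before any ranking. The primary analysis will use protein labeled shortly before measurement and kept on ice in darkness, without freezing. Thawed labeled EF-Tu can sporadically contain a population at E = 0.9–1, even when flash-frozen with glycerol. Pooling all runs regardless of storage could therefore promote a variant because of one affected tube.

Each construct will have its own never-frozen references, since a mutation may truly increase high FRET. Samples will equilibrate with 10 mM nucleotide for two hours at 37 °C before dilution.

For every session and each thawed backup, we will first calculate the fraction of doubly labeled molecules above 0.9 with GDP. An increase over the reference larger than the variation among fresh replicates will exclude that sample and prompt new labeling. We will not truncate histograms, which would discard real compact molecules, or subtract a fixed correction, because the artifact's size and frequency are not established.

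Rankings will require at least three measurements from two purifications per construct. We will report the response to the analog, and repeat the ranking with any passing backups included as a secondary analysis.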